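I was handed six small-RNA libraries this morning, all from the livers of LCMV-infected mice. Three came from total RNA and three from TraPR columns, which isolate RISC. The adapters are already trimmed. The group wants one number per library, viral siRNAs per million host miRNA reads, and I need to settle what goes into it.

I can't trust size or TraPR here. LCMV's 5′-end fragments copurify with RISC, apparently need little help from Dicer, and trail from 20 nt into my 21–23-nt range. Blanking out the termini would cost me likely siRNAs too.

My handle is their non-templated 5′ G. I'll map with soft clipping, measure whole reads, and bin terminal reads with that G separately, remembering that it appears as a trailing C in reverse-strand records. Some could still be Dicer products, so each library gets two numbers, with and without that bin.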